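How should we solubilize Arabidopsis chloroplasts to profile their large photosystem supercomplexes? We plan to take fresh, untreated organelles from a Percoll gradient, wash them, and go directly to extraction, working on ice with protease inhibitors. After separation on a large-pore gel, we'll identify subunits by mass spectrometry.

Proteolysis is what most people would ask about, and your cold handling and inhibitors already address it.

With large membrane assemblies, I also ask whether any earlier step has made the starting material harder to take apart, because a mild detergent may then leave the targets behind. That happens to chloroplasts cross-linked with DSBU, probably through bridges between thylakoid proteins, and SDS is the answer there.

Your organelles are untreated, so there are no added bridges to obstruct extraction, or to hold subunits together in SDS. Use digitonin on ice at your usual detergent-to-protein ratio. Spin out the debris, add Coomassie to the supernatant, and run an ordinary large-pore blue native gel in the cold.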